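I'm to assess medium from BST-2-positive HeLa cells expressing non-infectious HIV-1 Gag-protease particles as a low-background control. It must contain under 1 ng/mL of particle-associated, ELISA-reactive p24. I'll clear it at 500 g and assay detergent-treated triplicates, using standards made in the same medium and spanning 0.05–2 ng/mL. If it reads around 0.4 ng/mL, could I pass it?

The usual worry is interference from the medium, but the standards will share it.

More interesting is that I'd be judging one fraction from an inclusive total, which other fractions push upward. Under BST-2 restriction most p24 may be non-pelletable, probably because free capsid isn't tethered, so medium can understate a fold effect. That varies between labs, and I'd check pellets if I needed a ratio.

For this error to hurt, though, an overestimate must be able to change my decision. I only need to be below a ceiling, and the particle share cannot exceed the whole. I'll run the ELISA as planned and, at 0.4 ng/mL, pass the batch, recording that value as the upper limit on its particle-associated p24.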